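An immunologist would naturally assume that mouse cells bearing an innate lymphoid reporter, and lacking T cell receptor staining, are innate lymphoid cells. Many are actually T cells, which share the reporter and can display very little receptor.

Cancer researchers similarly treat CD45 as proof of a white blood cell. Some circulating tumour cells carry it too, probably acquired from vesicles, and are wrongly discarded. In each case a supposedly exclusive sign has other owners.

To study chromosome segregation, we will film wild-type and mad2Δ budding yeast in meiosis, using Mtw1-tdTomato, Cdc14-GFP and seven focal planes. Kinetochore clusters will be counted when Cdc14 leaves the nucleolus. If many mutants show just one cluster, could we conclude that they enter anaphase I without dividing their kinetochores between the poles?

The inference rests on a single sign retaining its meaning in changed cells. When it doesn't, outsiders' traits are attributed to the named group. Cells still awaiting metaphase would be our disguised T cells, making an ordinary single cluster look like failed segregation.

That conclusion is unsafe, because mad2Δ and mad1Δ cells frequently release Cdc14 before splitting, by an unresolved mechanism. Wild type and mad3Δ do not. Keep these cells and follow them onward. Repeat with Rec8-GFP replacing Cdc14-GFP, and count clusters when bulk Rec8 abruptly falls. Time prophase exit to splitting apart from splitting to Rec8 loss, since the mutant is slower through the former and quicker through the latter.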